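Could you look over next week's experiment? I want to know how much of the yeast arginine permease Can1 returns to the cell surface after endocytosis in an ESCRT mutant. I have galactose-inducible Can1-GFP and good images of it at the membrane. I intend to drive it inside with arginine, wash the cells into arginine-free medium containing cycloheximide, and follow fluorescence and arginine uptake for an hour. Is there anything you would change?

Cycloheximide is the standard way to exclude new protein, but it may abolish the return you are measuring. It leaves internalized Fur4 inside vps37Δ cells that otherwise recycle it efficiently. That evidence covers one cargo, so test Can1 directly.

Stop expression with glucose about 20 minutes before adding arginine. Once Can1 is inside, wash and split the cells, giving only half 0.1 mg/ml cycloheximide. Image both halves for an hour and express uptake as a percentage of its pre-arginine value. Take your recycling estimate from the untreated half. Recovery there alone suggests that the drug blocks Can1 recycling too.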